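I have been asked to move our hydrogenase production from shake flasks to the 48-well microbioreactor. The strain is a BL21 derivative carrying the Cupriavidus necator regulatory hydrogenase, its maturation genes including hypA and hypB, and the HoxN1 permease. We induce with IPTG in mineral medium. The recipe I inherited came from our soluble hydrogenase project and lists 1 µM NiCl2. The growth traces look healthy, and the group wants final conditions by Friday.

I shouldn't simply copy that dose, because BL21 imports nickel poorly and healthy growth doesn't prove maturation. For the soluble enzyme in M9 autoinduction, 1 µM suffices and 25–100 µM can hurt. My enzyme can keep gaining activity up to 100 µM, even with a permease. Nobody knows why, and labs disagree, so I must check our strain. I'll fill triplicate wells at 0, 0.3, 1, 5, 25, 100 and 500 µM, measure growth and specific activity, and keep the lowest dose giving full activity. I expect poorer growth at 500 µM.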